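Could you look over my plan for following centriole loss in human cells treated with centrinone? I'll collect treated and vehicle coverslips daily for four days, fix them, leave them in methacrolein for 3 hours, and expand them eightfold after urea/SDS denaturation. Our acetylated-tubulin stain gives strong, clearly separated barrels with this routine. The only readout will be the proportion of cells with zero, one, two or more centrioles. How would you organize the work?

Your preparation suits the question. A 3-hour methacrolein step matters when centrioles are being sized, because in some cultured human cells it leaves them about a third narrower than brief anchoring does under these conditions. You are recording only how many there are, and your barrels are already distinct, so their width will not alter the answer.

1. Seed treated and vehicle cultures so that both can keep dividing throughout the four days. Centrinone blocks the formation of new centrioles, so the number per cell falls as cells divide. Include a coverslip from day zero.

2. Fix, anchor, expand and stain by your existing routine, handling each treated coverslip together with its control. Add a DNA stain and, if cells touch, a stain that shows their boundaries.

3. Select fields using the DNA channel. Searching for centrioles first would make you overlook the cells that have none.

4. Acquire stacks through the full depth of each cell. Exclude cells cut off by the edge of the field or stack, since an incomplete cell could be scored as empty.

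5. Write down what qualifies as a centriole, including how you will treat short procentrioles. Inspect the individual slices, because a projection can superimpose two barrels.

6. Hide the sample identities and score a preset number of cells per coverslip. Ask a second person to score a subset to check that the rule is clear.

7. Divide the number of cells in each category by the total scored. Repeat the time course with independent cultures, and plot each replicate against the day of treatment.

Run the time course with your current 3-hour step, and use the counts as they stand.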